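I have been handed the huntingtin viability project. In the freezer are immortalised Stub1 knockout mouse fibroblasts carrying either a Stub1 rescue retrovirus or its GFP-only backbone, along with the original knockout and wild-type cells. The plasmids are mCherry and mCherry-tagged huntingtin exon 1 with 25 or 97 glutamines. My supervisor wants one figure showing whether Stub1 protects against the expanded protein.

My first thought is to divide Q97 viability by Q25 viability, but that assumes Q25 is harmless in every line. Without Stub1, overexpression alone might kill cells. If Q25 and Q97 kill equally, I would get a ratio of one from a culture that is dying. Even mCherry needs checking, especially in the backbone line, which already makes GFP. Above all, I need a baseline with no transfected protein.

First, I will plate all four lines for reagent without DNA, mCherry, Q25 and Q97. Comparing the original knockout with the backbone line will expose any effect of the vector. Tolerance in one cannot vouch for the other.

Second, I will measure dye exclusion by flow, including a 48-hour point. Transfected wells get an mCherry-positive gate, while reagent wells get only the other gates. I will also reanalyse everything with identical gates to see whether the conclusion survives.

Third, I will look at the raw reagent values in case the reagent hits the lines unevenly. Then I will compute V(construct) / V(reagent) within each line for all three plasmids, with V as the viable fraction.

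Fourth, I will choose the figure's denominator. If mCherry stays near one throughout, I can use it, and it better matches the transfected populations. If it drops anywhere, I will keep the reagent baseline and plot mCherry and Q25 next to Q97.

Fifth, I will split the total: V(Q97) / V(reagent) = [V(Q97) / V(mCherry)] × [V(mCherry) / V(reagent)]. Should the first factor match across lines, the rescue could still lie entirely in the second.

Control toxicity that vanishes with Stub1 restored would suggest protection from expression stress generally. To call anything expansion-specific, I need Q97 to do worse than Q25. The evidence behind this concern is narrow and does not distinguish GFP load from other consequences of transduction, so I will measure the effect without presuming its size or cause.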